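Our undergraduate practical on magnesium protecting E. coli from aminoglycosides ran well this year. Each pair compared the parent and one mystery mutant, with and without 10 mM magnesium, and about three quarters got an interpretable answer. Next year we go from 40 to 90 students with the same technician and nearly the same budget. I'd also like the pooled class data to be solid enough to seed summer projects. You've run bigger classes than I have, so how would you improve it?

I'd keep the experiment and simplify its preparation.

1. Sort this year's failures by cause, and fix the commonest with a demonstrator rehearsal.
2. Use 30 trios across two sessions, so you need only ten more kits.
3. If you're spreading plates, switch to 96-well dilutions and 10 µL spots, fitting one dilution series per half plate.
4. Prepare single batches of medium, magnesium and antibiotic, since background magnesium shifts killing.
5. Limit it to five or six coded mutants, each tested by at least five groups across both sessions, using independent cultures.
6. Collect raw counts, dilutions and plate photos through one form, with exclusion rules set beforehand, such as no protection in the parent.

Score each mutant against its own group's parent, and have summer students begin by repeating the best hits.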